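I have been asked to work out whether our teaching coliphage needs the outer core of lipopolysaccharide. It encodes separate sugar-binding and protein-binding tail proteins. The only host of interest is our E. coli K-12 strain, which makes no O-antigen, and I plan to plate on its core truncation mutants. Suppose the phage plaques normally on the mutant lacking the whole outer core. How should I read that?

Cutting a core below the O-antigen attachment point also removes any O-antigen it carried. In smooth Salmonella, that can uncover a protein receptor and let a phage bypass a sugar it otherwise needs. With a smooth parent, I would therefore want a side-branch deletion that kept O-antigen. My parent has none to lose, so the ordinary comparison answers my question. I will plate matched dilutions and divide the mutant titre by the parent titre. If the ratio is near one, I will conclude that infection of this host does not require the outer core.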